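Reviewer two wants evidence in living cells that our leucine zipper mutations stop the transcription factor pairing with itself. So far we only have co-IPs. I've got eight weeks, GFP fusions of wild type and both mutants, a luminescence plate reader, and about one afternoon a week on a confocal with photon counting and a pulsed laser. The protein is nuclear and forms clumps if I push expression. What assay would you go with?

I'd go with NanoBRET. It works at expression levels low enough to avoid your clumps, and you can run whole titrations without waiting for the confocal. Check today that your reader can measure through a filter near 460 nm and a long-pass near 610 nm.

1. In weeks one and two, move the three inserts into NanoLuc and HaloTag vectors, ideally with a weak promoter such as HSV-TK for the donor. Tag wild type at either end.
2. In week three, choose the orientation with the best signal and finish the matching mutants. For HEK293 cells, start with 10 ng donor and 200 ng acceptor per well of a six-well plate, made up with carrier DNA. Next day, replate 20,000 cells per well in white 96-well plates with 100 nM HaloTag 618 ligand. The following day, add substrate and read within ten minutes. Subtract the acceptor/donor ratio of wells without ligand.
3. In weeks four to six, hold the donor constant and titrate the acceptor over six to eight levels, on three separate days. Pair each mutant with itself, since that is your claim, and use nuclear HaloTag as the negative. Wild type should saturate, while a disrupted zipper should give a shallow line near the negative.
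4. Keep the last two weeks for repeats and a competition test, in which untagged wild type should lower the signal and the mutants should not.

Use the confocal afternoons to show that the labelled HaloTag fusions are nuclear and free of clumps at those doses. Check levels by western too, because the reviewer's next question will be whether the mutants are simply less abundant.

If you can't get the filters, use NanoBiT, which needs only total luminescence, although its fragments can slightly stabilize weak pairs. FLIM-FRET with your GFP fusions and new mCherry partners is better if clumps persist, since you can select clean nuclei. Aim for 20 per condition in each of three sessions, with donor-only controls, and compare at matched acceptor intensity.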